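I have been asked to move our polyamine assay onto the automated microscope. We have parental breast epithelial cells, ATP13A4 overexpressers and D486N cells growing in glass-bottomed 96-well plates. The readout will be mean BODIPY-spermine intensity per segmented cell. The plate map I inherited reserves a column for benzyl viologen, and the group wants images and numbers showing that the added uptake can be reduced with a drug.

Fluorescence driven by overexpressed ATP13A4 can be untouched by benzyl viologen, even though the drug lowers native uptake in another line. Replacing the cytometer with a camera will not change that. My reserved column could stay bright with a perfectly functional transporter.

I will use a competing substrate, methylglyoxal bis(guanylhydrazone), known as MGBG. Each line needs vehicle wells and wells pretreated with 10 µM MGBG for 30 minutes. Then I will add 1 µM probe, wait two hours, wash, and image everything at identical settings.

After background correction, I will calculate D, the wild-type intensity minus the intensity of the inactive D486N cells, for each treatment. My fraction blocked is 1 − D(MGBG)/D(vehicle). I expect dimmer wild-type cells and little movement in either control line, though some excess signal may remain.

These overexpressers are unusually sensitive to MGBG, so I need cell counts and a dead-cell stain. Evidence for this choice in overexpressers comes from just one background. I will keep a few benzyl viologen wells on the first plate to see how ours behave.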